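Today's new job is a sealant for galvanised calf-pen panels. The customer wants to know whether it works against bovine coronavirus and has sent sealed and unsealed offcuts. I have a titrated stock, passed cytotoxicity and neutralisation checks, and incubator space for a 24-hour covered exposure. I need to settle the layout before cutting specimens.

What would a tie between the offcuts mean? The sealant might do nothing, or the zinc might remove as much virus as a good sealant does. Those two groups alone can't tell me which.

So I'll add three empty sterile plastic dishes with the same inoculum, film, time and recovery, and wash off extra unsealed pieces at once. In mean log₁₀ titres per cm², baseline minus plastic is natural decay, plastic minus unsealed is the metal's activity, and unsealed minus sealed is the standard reduction. Plastic minus sealed describes the whole panel, including exposed zinc, and I'll mark it as nonstandard.

Should unsealed fall far below plastic, I'll dry 75 µL on 2.5 cm squares and on plastic in the safety cabinet, roughly three hours, and titrate. The sealant gets credit for that reduction only if unsealed now stays close to plastic. Support for drying is limited to one steel filter, so I must check it on zinc. If plastic collapses too, I'll shorten the exposure.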